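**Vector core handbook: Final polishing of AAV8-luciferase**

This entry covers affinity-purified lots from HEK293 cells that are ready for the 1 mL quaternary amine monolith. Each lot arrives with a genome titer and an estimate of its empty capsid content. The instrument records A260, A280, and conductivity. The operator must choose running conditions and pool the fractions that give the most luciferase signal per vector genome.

1. **Put 10 mM MgCl₂ in both running buffers.** This resolves a late peak containing full capsids with an exposed VP1 N-terminus. Without magnesium they largely overlap the main peak, which defeats tail trimming. CsCl banding also retains them, and 2 mM is unverified for AAV8.
2. Complete both buffers with 20 mM Tris-HCl at pH 9.0, 1% sucrose, and 0.001% poloxamer 188. Include 1 M NaCl in B for elution.
3. Dilute the load in magnesium-free A to keep conductivity low. Equilibrate and wash with complete A.
4. Ramp linearly to about 250 mM NaCl, then strip. Expect empty, main, and late peaks in that order. If they merge, scout 2, 5, and 10 mM magnesium.
5. Reject the late peak by position, because A260/A280 cannot distinguish the two kinds of full capsid.
6. Neutralize immediately, since days at alkaline pH make normal capsids elute later.
7. Reinject fractions to confirm unchanged elution conductivity, and compare luciferase output at several equal genome doses. The potency benefit is weakly established, so expect about 1.2-fold at best.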